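Dear colleague,

Channel blockers are meant to tell a neuroscientist how much calcium enters a dendrite by each route: block one, and see what goes missing. But T-type blockers also shrink the voltage spike that opens other channels. The missing calcium therefore probably includes some that never used T-type channels.

Microbiologists do similar bookkeeping with honey, removing its peroxide with catalase and measuring how much sooner bacteria grow. Catalase can also blunt a different inhibitor in honey, methylglyoxal, although nobody is sure how. Peroxide is then credited with work it didn't do.

In both, the tool removes more than the experimenter enters in the ledger. I thought of them while reading your outline.

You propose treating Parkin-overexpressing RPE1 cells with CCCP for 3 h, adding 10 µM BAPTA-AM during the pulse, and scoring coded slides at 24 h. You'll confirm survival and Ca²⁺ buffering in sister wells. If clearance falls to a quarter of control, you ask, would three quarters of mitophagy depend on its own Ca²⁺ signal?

That fraction is another subtraction. BAPTA-AM is your blocker, and the general autophagy machinery, like the spike, supports the outcome while being vulnerable to the treatment. Your three quarters would combine any specific requirement with a failure of shared disposal. Living, well-buffered cells can still have that failure.

In this line, 10 µM BAPTA-AM suppresses general flux, so the result wouldn't establish specificity. Borrow the neuroscientist's remedy of measuring the second process directly. Load vehicle, 2.5, 5 and 10 µM exactly as for imaging, with and without CCCP. Blot LC3-II from wells with and without 200 nM bafilomycin for 2 h, normalise for loading, and take the difference. Expect 5 µM to leave this flux near control and inhibit clearance more modestly, but verify it. If only flux-suppressing doses preserve mitochondria, report that chelation cannot establish a mitophagy-specific role.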